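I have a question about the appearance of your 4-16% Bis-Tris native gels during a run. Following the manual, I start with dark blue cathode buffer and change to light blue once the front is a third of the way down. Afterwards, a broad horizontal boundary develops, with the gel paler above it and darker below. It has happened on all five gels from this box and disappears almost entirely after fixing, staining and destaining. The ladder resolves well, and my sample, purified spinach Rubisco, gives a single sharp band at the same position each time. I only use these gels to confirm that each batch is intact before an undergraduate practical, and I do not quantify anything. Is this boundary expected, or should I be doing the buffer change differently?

Yes, that boundary is expected, and you are changing the buffer correctly. The dark cathode buffer contains ten times as much Coomassie G-250 as the light one (0.02% versus 0.002%). Dye enters the gel continuously, so after the change, the heavily dyed zone carries on downwards with a paler zone following it. Its disappearance on destaining, together with your well resolved ladder and sharp Rubisco band, shows that it is doing no harm.

For future batches, either of these approaches is fine:

1. Keep your current method, as I would. The timing of the change is not critical, and a little extra destaining should clear any remaining trace if you want a photograph for the students.
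2. Use light blue buffer throughout if you would like to skip a step. This generally works well for soluble, detergent-free proteins such as purified Rubisco. Run a previously checked batch alongside the first time, because migration may shift slightly.

Intact spinach Rubisco is about 550 kDa and should run near the 480 kDa marker, if your ladder has one. A deteriorating batch would show a weaker main band with faster bands, smearing or material stuck in the well. Keep an image of one of these five gels as a reference for whoever prepares the practical next.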